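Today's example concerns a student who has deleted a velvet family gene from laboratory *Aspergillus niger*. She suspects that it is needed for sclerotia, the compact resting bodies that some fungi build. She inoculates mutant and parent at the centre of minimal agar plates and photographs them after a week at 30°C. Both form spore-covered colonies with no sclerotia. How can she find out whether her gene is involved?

Most of us would first incubate longer, and then declare the trait unmeasurable. But this parent makes essentially no sclerotia on ordinary plates, so the mutant has nothing visible to lose. She needs conditions that get the parent to make them.

Those conditions are malt extract agar with 1% Triton X-100 by volume, about 25 to 100 conidia spread per plate, and six days at 30°C. Sclerotia can then appear around every colony. Notice that she must pour a different agar. The detergent does not induce them in her minimal medium, or in complete medium.

She counts under a stereomicroscope, divides by the number of well-separated colonies scored, and checks for latecomers on day 14. Matching plates without detergent reveal any uninduced formation. Because the response varies and the evidence is qualitative, she includes the parent on the same batch in about three independent runs. If it responds while a well-grown mutant stays bare, she has evidence that the gene is needed for Triton-induced sclerotium formation.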